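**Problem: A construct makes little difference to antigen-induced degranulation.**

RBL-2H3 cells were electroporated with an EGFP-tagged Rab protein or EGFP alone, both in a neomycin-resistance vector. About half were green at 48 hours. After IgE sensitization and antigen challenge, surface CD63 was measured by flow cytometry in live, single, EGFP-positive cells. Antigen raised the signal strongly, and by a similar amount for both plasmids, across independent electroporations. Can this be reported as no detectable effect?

Yes, provided the ordinary controls hold.

Partial transfection hides effects when the readout pools the whole well, as β-hexosaminidase release does. Cells without the plasmid secrete into the same supernatant, so a culture that is half positive shows roughly half the true change. In that setting, applying 0.6 mg/ml G418 from 24 to 48 hours after electroporation can bring the positive fraction close to 90%.

Here, CD63 was read cell by cell within the EGFP gate. The untransfected cells were already excluded and cannot have diluted the comparison. Selection would cost cells and add a drug exposure for little benefit.

Continue with the usual analysis. Check compensation, and set the EGFP boundary using mock-electroporated cells. For each plasmid, subtract the unstimulated median CD63 signal from the stimulated median. Compare these responses within each independent experiment, and report the mean difference with its confidence interval. If the fusion protein is intact and a known enhancer registers in the assay, conclude that overexpression had no detectable effect under these conditions.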